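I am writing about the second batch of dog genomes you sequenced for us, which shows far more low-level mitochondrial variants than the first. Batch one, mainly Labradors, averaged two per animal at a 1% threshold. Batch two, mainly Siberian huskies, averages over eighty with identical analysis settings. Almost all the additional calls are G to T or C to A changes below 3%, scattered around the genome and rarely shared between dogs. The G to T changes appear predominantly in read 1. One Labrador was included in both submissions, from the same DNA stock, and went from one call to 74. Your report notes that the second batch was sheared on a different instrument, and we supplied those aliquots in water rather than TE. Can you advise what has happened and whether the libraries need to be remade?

This is almost certainly oxidative damage (8-oxoguanine) introduced during shearing, which unbuffered water makes more likely. The G to T bias in read 1 is characteristic, and your repeated Labrador rules out a breed effect.

The libraries need not be remade for consensus sequences or variants above about 5%. For lower frequencies, first reprocess both batches with Mutect2, LearnReadOrientationModel and FilterMutectCalls. If the Labrador returns to about one call and the excess G to T and C to A changes disappear, filtering is probably sufficient.

If not, or if you need those substitutions reliably at 1 to 3%, we should remake the libraries from unsheared stock in TE, testing the Labrador first. Resequencing the existing libraries would reproduce the errors.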